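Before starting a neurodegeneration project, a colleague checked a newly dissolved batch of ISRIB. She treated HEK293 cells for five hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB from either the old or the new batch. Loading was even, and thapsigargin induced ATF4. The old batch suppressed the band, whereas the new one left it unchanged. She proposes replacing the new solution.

Excusing this band as a neuronal peculiarity would keep a faulty solution in use. That explanation applies to primary rat cortical neurons, where ISRIB can partly restore translation while sparing ATF4 that a PERK inhibitor would suppress. She used HEK293 cells, where working ISRIB blocks ATF4, as her old batch confirms. Her reading is sound, and she should prepare a fresh solution and repeat the blot. Findings in neurons are limited and mixed, so if she later uses them, she should check both translation and ATF4 there.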